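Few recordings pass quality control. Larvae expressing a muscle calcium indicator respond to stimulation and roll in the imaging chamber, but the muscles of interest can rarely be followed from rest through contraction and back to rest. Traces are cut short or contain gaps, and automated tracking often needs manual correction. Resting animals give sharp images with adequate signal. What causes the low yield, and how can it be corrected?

The likeliest cause is the roll itself, which carries muscles out of focus and around the far side of the body before their cycle ends. Sharp resting images do not test for this. Step through ten failed recordings and classify how each muscle is lost.

1. If it defocuses or rotates out of sight, use a 4x to 5x objective or a smaller aperture, and a chamber only slightly deeper than the larva. This extends the visible window, although the far side will stay obscured and muscles will still blur together inside the bend.
2. If traces nearly all rise or all fall, stimulus direction may be biasing which phase faces the lens. Activating nociceptors through the objective gives mostly rising traces, probably because larvae roll toward the more strongly stimulated side. Test this by alternating stimulation from the lens side and the opposite side, or activate the downstream Goro neurons, which can give both views.
3. If it smears or the tracker jumps to a neighbor, use exposures of 2 to 5 ms at 50 to 100 frames per second. Track a coexpressed red marker, which stays visible when calcium falls and allows ratio correction.
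4. If the animal leaves the field, center it first and shorten the stimulus.

Also change quality control to accept contraction and relaxation separately. Align those fragments by roll angle, without interpolating across gaps, and many rejected recordings may become usable. If you need complete cycles from the same muscle, use two opposing views, or restrain the larva and accept altered mechanics.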